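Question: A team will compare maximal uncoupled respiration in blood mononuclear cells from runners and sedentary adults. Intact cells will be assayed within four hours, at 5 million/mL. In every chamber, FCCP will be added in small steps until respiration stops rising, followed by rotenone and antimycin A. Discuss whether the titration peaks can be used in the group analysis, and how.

Model answer: Taking the top of a titration can mislead when the winning dose is carried into a different measurement, where its effects are untested. Digitonin in these cells is an example. Its titration with succinate and ADP is biphasic, and the peak dose, by an unknown mechanism, forces uncoupled capacity below ADP-stimulated capacity. That dose must instead come from full runs where both are high and similar.

These cells, however, are intact, so there is no permeabilizing dose to choose. FCCP crosses membranes unaided, and the highest rate it produces in each chamber is itself the quantity sought. Titrating to the maximum is the standard way to measure it.

The team should use the peaks as planned. Subtract each chamber's rate after rotenone and antimycin A, express the result per million cells, and compare groups using one value per donor.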